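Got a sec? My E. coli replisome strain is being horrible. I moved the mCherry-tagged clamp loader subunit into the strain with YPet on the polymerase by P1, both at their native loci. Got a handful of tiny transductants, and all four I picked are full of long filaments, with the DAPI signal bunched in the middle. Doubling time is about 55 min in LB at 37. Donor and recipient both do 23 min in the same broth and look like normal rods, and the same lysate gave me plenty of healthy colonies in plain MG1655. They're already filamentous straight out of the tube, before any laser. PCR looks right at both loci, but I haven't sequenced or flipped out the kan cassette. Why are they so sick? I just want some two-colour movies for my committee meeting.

Most likely the two tags are synthetically sick. The polymerase and clamp loader work in direct contact, so each fusion can be tolerated alone while the pair impairs the replisome. Stalled forks induce SOS, giving filaments with central, unsegregated DNA. Your healthy MG1655 transductants argue against the lysate or cassette alone.

Less likely are cassette polarity that only matters alongside the tagged polymerase, or a hidden mutation in one parent. I'd do this:

- Flip out kan with pCP20 at 30°C, if it has FRT sites, and sequence both fusions. Recovery points to polarity, but check several isolates because suppressors will take over quickly.
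- Try M9 glycerol at 30°C. Fewer overlapping replication rounds may ease the defect, and imaging background is lower.
- Start a replacement now, moving mCherry to another clamp loader subunit or using a longer flexible linker. Rescue would support a tag clash. Monomeric mYPet is also worth using.

Don't delete sulA to tidy up the filaments, since the replication defect would remain.

For committee, the quickest fallback is your healthy YPet strain with weakly expressed red-tagged SSB as a second copy, keeping native ssb intact. Check doubling time and cell length before filming. Movies of the two parents would also do, but I wouldn't present the current double as normal replisome behaviour.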